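GAL80 can leave the cells you meant to exclude labeled

In adult Drosophila brains, combining cry-GAL80 with at least one clock-neuron GAL4 driver leaves some cryptochrome (CRY)-positive groups labeled, although only CRY-negative cells should remain. The s-LNv and DN1a neurons carry the reporter alongside the intended DN2 neurons. The usual reading is that GAL80 blocks labeling in every cell expressing the gene whose promoter drives it, so all remaining fibers belong to the target. Here, that would credit DN2s with other neurons' arbors.

These cells may make too little GAL80 to repress GAL4, but this is unproven. The transgene could instead be off in them or switch on late.

The failure is selective: the CRY-positive fifth lateral neuron is unlabeled in the same flies, so one unlabeled cell type does not vouch for the rest. Pdf-GAL80 with another DN2 driver shows no obvious comparable failure. With any new combination, keep every cell type of the parent driver as a candidate until counterstained brains show that it lacks the reporter.

To check, image about 10 brains each with and without GAL80, using the same settings and the same bright, non-stochastic reporter, since random labeling can mimic repression. Count labeled cell bodies by group, using counterstains such as anti-PER and anti-PDF. If the unwanted groups vanish and the target remains, proceed. If they persist, even dimly, treat the labeling as mixed and move to a narrower driver.

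With mixed labeling, a workable approach is to account for the unwanted cells by their known single-cell anatomy and provisionally assign the remaining branches to the target. This recovers both main DN2 branches, but one endpoint differs. The anterior branch seems to enter the anterior optic tubercle in mixed labeling, yet stops short with narrower drivers and in an electron microscopic reconstruction. Whether the unwanted cells cause this mismatch is unproven, as drivers and reporters also differ.

Confirm the arbor and its endpoints with independent, narrower drivers. For DN2s, use the R43D03-AD; VT003234 split-GAL4 or Clk9M-GAL4 with Pdf-GAL80. Both usually label only one of the two DN2s. The split line is weak, but gives traceable labeling with cytosolic 20xUAS-6xGFP. In trans-Tango tracing of synaptic partners, it is too weak to reveal the DN2s themselves, while the Clk9M combination sometimes labels DN1as, which Pdf-GAL80 does not target. Favor partners that appear with both drivers.

While any unwanted group remains labeled, keep fiber assignments provisional, and report an endpoint only once an independent driver confirms it.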